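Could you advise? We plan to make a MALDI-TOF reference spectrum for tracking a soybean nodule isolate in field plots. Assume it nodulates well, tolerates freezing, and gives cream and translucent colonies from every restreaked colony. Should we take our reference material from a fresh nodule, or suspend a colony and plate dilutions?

Both routes assume that one package has one occupant, although yours keeps producing two things. Components that stay joined acquire a single identity. In DNA libraries, two unrelated fragments can share a clone and be read as one organism's sequence. Your reference could similarly blend two bacteria, or represent a companion that you would then track by mistake.

Two organisms can persist through streaking, probably clumped, and can share nodules too, so neither procedure proves dimorphism. Take the dilution route, but first vortex the colony at full speed for five minutes in buffer containing sodium deoxycholate. Test dilute concentrations against buffer alone, and use one that spares both types. Incubate for at least a week, and make spectra only from lines that breed true, fingerprint reproducibly and nodulate when inoculated alone.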